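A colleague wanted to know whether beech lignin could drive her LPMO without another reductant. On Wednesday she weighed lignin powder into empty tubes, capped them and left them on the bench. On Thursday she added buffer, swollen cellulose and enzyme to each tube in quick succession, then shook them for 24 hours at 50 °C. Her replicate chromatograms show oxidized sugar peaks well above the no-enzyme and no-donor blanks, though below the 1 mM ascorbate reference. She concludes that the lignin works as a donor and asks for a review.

Her conclusion stands. Advance preparation becomes a concern when lignin is the sole donor and spends a day in warm buffer with cellulose before the enzyme arrives. That can reduce the yield even when all the liquid is kept. Soaking and washing the lignin can leave almost no activity.

Her lignin, however, spent the night as dry powder. It met buffer, cellulose and enzyme in one session, so these were freshly assembled reactions, and there is no reason to repeat them.

She should finish the analysis as usual by integrating the oxidized sugar peaks, correcting for the blanks and reporting the mean and spread. The larger ascorbate signal is expected, as are a few peaks found only in that reference. Her methods section should state the order of addition.

The evidence against wet holds is limited, and findings vary between labs. Should she ever introduce one, she should check it against fresh replicates given the same time with enzyme. The present data can be written up as they are.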